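Whenever recovery favours certain members of a mixture, the recovered portion gives a distorted account of the original. Defatting tissue extracts with hexane illustrates this. Phospholipids remain in the aqueous methanol layer, but ceramides partly enter the discarded hexane, increasingly so as water content rises, and are consequently underrepresented.

Likewise, an antibody that recognises a protein's shape collects only some molecules. Their sugar attachment sites can be fuller than those of the whole population, possibly because missing sugars accompany folding faults that hinder binding.

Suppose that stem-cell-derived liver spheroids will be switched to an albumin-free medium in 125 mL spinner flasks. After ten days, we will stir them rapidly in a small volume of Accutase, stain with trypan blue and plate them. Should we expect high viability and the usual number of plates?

The stain reaches only cells that outlast collection. Medium composition might shift the losses, as water does for ceramides, while the survivors look excellent, as captured protein does. High viability could therefore accompany too few plates.

This remains a suspicion for liver spheroids. In pluripotent aggregates, however, stirred dissociation following a medium change can forfeit 30–70% of cells with viability in the eighties.

Measure recovery in both media. Pellet 3 mL of evenly suspended culture before harvest, digest it unstirred in 1 mL Accutase at 37°C for the same duration, triturate and count. A much higher yield per millilitre of culture would suggest shear damage in the flask. Retain the original medium until recoveries agree.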